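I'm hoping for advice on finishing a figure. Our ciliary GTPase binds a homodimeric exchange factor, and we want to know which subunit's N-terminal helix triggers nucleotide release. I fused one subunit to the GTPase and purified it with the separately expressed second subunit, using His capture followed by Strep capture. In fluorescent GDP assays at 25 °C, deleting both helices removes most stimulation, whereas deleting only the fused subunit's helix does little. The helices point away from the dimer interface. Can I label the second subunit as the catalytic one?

Hold off on the label, because the opposite assignment could give the same result. Suppose the fused subunit's helix does the work and also anchors the assembly through its GTPase contacts. Deleting it could let the second subunit escape after both columns. That subunit has a normal helix, so it would form wild-type dimers, which might drive release from solution. Pointing away from the dimer interface offers no protection against this.

I would proceed in this order.

First, make the reciprocal mutant, with only the unfused helix deleted. Carry it alongside your three existing constructs, the bare GTPase and mixtures of unfused components.

Second, sample the beginning and end of each Strep elution for a gel. Dimers of the Strep-tagged subunit cling longer, so enrichment of that band towards the end suggests reshuffling. Keep just the early material with a one-to-one chain ratio.

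Third, run cold gel filtration and go directly to the assay. Low temperature appears helpful, but separation can resume.

Fourth, and most important, obtain masses for all four complexes by size exclusion with multiangle light scattering, using your exchange buffer at 25 °C. Watch for free dimer and for material roughly twice as heavy as intended. Neither a familiar elution position nor a stable wild type clears a mutant.

Fifth, measure nucleotide binding and GTP turnover as well as release. Tethered complexes can outpace unfused mixtures, so dropping to the unfused wild-type rate hints at action in trans. Good release with poor turnover is also suspect.

Finally, build the figure around complexes that stay homogeneous at the correct mass. If your present mutant does, the unfused helix is sufficient. If only the reciprocal is intact and active, the fused helix is sufficient. Mark any unstable sample as a mixture, whatever its rate.

Describe rescue as a possibility, since mass measurements cannot demonstrate it. Adding graded amounts of wild-type dimer to the double deletion will show whether it is feasible.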